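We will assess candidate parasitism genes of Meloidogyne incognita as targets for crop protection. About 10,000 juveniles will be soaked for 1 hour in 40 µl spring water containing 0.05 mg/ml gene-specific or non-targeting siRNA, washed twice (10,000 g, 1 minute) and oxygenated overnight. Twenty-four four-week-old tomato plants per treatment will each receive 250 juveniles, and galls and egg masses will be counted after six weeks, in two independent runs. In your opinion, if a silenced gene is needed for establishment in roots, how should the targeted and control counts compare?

The final counts trace back to the juveniles that survive handling, enter roots and establish feeding sites. Each treatment starts with about 10,000 and needs 6,000, so recovery must exceed 60%. Some will remain on plastic or leave with the wash supernatant, but counting the inoculum after overnight recovery keeps those losses out of the comparison.

The soak could also leave juveniles dead or sluggish, so that they are counted into the inoculum but never reach a root. However, crowding lasts only an hour, the siRNA dose is modest at roughly 4 µM, and washing and oxygenation follow. The non-targeting group shares the crowding, centrifugation and RNA exposure. Toxicity would have to be substantially greater for the targeting sequence to mimic silencing, which is unlikely and would be apparent from motility at inoculation.

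Most of the siRNA is washed away, and the fraction taken up gives partial, temporary knockdown. Recovery of expression could hide a gene needed only late in development. Invasion and feeding-site initiation, however, occur largely within the first few days, when knockdown should still operate. Juveniles that fail then exhaust their reserves, leave the root or stall, and later recovery of the transcript cannot generally restore them.

Successful juveniles induce galls, and those maturing as females each produce one egg mass. By six weeks in warm conditions, their untreated offspring may have started new galls. These arise roughly in proportion to the successful founders and will rarely have produced egg masses yet, so they should not erase the difference.

If the silenced gene is needed for establishment, the targeted treatment should give fewer galls and fewer egg masses than the non-targeting control in both runs. A partial reduction is expected because some juveniles escape effective knockdown, and egg masses will be the cleaner measure of how many founders succeeded.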